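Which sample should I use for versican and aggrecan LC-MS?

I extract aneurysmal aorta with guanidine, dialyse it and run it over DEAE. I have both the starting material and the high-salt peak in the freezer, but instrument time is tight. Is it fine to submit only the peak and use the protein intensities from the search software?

Submit the starting material too, because that is where you should measure total extractable G1, the N-terminal domain.

Proteases in aneurysmal tissue cut G1 away from the glycosaminoglycan-bearing region, and the freed pieces elute ahead of your peak. The column enriches proteoglycans only about three times overall, and enough G1 escapes that you should expect its peptides to be weaker after purification. C-terminal G3 tends to go up, so the software's protein intensity may conceal both changes.

Deglycosylate and digest a few matched pairs identically, inject equal amounts, and plot log2(peak/input) in 50-residue bins along each protein. Each ratio approximates that region's recovery divided by total protein recovery. Use the peak for chain-bearing forms, reporting G1 and G3 separately, and remember that G3 can come from fragments as well as intact molecules.

If low G1 makes you doubt the column, blot for versikine, which should favour the input, and decorin, which should favour the peak. Support for this pattern is still modest, so take the size of any loss from your own pairs.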